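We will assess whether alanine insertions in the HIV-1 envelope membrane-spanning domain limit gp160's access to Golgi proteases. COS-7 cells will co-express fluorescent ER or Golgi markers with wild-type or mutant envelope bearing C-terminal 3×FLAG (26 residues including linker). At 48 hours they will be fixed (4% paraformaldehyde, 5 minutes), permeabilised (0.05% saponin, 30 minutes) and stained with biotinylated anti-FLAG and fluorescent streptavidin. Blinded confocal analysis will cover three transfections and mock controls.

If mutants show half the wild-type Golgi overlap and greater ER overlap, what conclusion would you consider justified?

One concern is that the FLAG tag could alter envelope trafficking or processing. However, it sits at the end of a cytoplasmic tail of about 150 residues, well separated in sequence from the insertions and across the membrane from the luminal cleavage site. Wild type carries the same tag, so a spurious twofold difference would require a strong effect specific to the mutants. That is unlikely, particularly if tagged wild type reaches the Golgi normally.

Streptavidin can also detect endogenous mitochondrial biotin, adding cytoplasmic signal that could dilute Golgi overlap. To halve that overlap, background would have to supply roughly half the mutant signal while contributing little to wild type. This is improbable with strong COS-7 expression, and the mock controls would reveal it.

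The justified conclusion is that the insertions shift envelope from the Golgi towards the ER, most likely through impaired ER export, and thereby reduce gp160's access to furin-like proteases in the late Golgi. The accompanying rise in ER overlap argues against faster passage through the Golgi as the explanation. These steady-state images do not distinguish misfolding and retention from increased retrieval, and half the overlap need not mean half the cleavage. An anti-FLAG blot comparing gp41 with gp160 would test the predicted reduction in processing, although an additional effect on intrinsic cleavability would remain possible.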